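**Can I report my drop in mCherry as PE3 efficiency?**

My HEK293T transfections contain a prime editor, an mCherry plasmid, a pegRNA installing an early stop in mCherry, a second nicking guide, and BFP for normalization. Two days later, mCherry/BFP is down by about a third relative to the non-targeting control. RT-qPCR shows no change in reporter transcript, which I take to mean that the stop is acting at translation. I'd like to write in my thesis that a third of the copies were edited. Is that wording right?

For now, write that normalized mCherry fell by about a third, and that editing was not measured and is probably lower.

A nickase targeted to a reporter can modestly reduce its protein without making an edit. Your control misses this because it never sends the editor to mCherry, and BFP corrects for delivery without necessarily removing the effect. Flat RT-qPCR doesn't exclude it either, since it can happen with unchanged mRNA. The mechanism is unknown.

This can matter a lot. Hypothetically, 16% editing with 20% background leaves 0.84 × 0.80, or about two-thirds, of the signal. You would be claiming twice the real efficiency.

Here is how to get a defensible number:

1. Transfect three matched groups in replicate: editor with non-targeting guide (N), editor with your pegRNA (P), and Cas9 H840A nickase lacking reverse transcriptase with your pegRNA (K). Include the second nicking guide in both P and K. Any other pegRNA needs its own K.
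2. At about 48 hours, measure fluorescence and harvest DNA in parallel. For a genomic target, use about 72 hours.
3. Deep-sequence the target amplicon. Divide reads with exactly the intended edit by all aligned reads, and list indels separately. **This is the efficiency for your thesis.**
4. From the mCherry/BFP values, calculate total loss (1 − P/N), background (1 − K/N) and approximate editing-associated loss (1 − P/K).
5. Compare that last value with sequencing across replicates, and quote sequencing if they conflict. The formula is unvalidated. It supposes that the two effects multiply, that nickase and editor produce the same background, and that edited copies are completely dark.

There is no universal correction factor, and background may not explain the entire gap, so measure it again whenever you change reporter or cell type. It should matter little once the editor is gone. If you move on to endogenous knockouts, confirm them in sequence-verified homozygous clones.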